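Overnight perfluorocarbon labeling of human peripheral blood mononuclear cells (PBMC) cuts the measured CD11b+CD14+ monocyte fraction roughly 8- to 17-fold compared with cultured unlabeled cells. This happens with at least one emulsion, used at 5 mg/mL for 20 hours in serum-free medium before a few hours of transport, despite ultra-low-attachment flasks and gentle scraping. Overall viability stays similar, so relying on it misses the drop, and planning from unlabeled frequencies leaves you with about a tenth of the expected CD14+ events.

The cause is unproven. Labeled monocytes reportedly stick more to plastic and could be left behind, but they could instead die selectively, or remain present with less surface CD14. A low CD14+ fraction therefore does not tell you how many monocytes remain.

1. By default, treat monocyte recovery as a separate quality check. Phenotype paired labeled and unlabeled cultures from each donor, harvested and transported identically.

2. Before a large experiment, check one pair using counting beads and stains for viability, CD45, CD11b, CD14, HLA-DR and either CD33 or CD64. Count live monocytes without relying on CD14. If this count is similar in both cultures, confirm in more donors and proceed, gating without CD14 if it is dim. If it is lower after labeling, plan from your measured yield. The first remedy to try, though unproven, is adding cells from a cold EDTA flask rinse to the harvest and recounting.

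3. Until you have your own numbers, provisionally expect about 5–12% of the cultured unlabeled CD11b+CD14+ frequency. Multiply the unlabeled fraction by 0.05, then divide your target event count by the result. For 1,000 CD11b+CD14+ events at a 6% baseline, acquire about 330,000 live CD45+ single cells. This improves precision but does not restore any missing cells or make the remaining CD14+ cells representative.

The drop occurs in cells from at least some healthy donors and prostate cancer patients. The lymphocyte fraction shows no comparable drop, and the total CD11b+ and CD11b+CD16+ fractions can fall or rise depending on the donor, so none of these can stand in for a monocyte count. With other labels, doses or incubation times, or with unshipped cells, allow for a drop until you have checked. If your experiment depends on monocytes, count them after labeling before committing the preparation.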